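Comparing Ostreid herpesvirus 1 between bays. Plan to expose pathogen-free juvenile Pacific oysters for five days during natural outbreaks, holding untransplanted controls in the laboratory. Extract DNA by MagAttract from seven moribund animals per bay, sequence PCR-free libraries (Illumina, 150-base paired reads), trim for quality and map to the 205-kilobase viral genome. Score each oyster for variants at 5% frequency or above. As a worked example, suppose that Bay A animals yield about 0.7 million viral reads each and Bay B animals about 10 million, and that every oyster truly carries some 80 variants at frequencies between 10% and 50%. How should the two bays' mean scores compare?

Both bays should average about 80 variants per oyster, since the animals truly carry the same number. The roughly fourteenfold difference in viral reads could undo this if Bay A's coverage were thin enough for real variants to fall below the 5% cutoff by chance.

For Bay A, 0.7 million reads of 150 bases across 205 kilobases give roughly 500-fold coverage, while Bay B gets roughly 7,000-fold. The hardest case is a 10% variant in Bay A. It should appear in about 50 reads, with a standard deviation near 7, and needs only about 25 to be scored. That margin exceeds three standard deviations, and even a region with half the average coverage would reveal such a variant more than 99% of the time. PCR-free libraries also help keep coverage even. Bay B gains no extra variants from its depth, because the cutoff is a frequency and ordinary sequencing errors sit well below it.

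The two means should therefore be essentially equal, at about 80 variants per oyster.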